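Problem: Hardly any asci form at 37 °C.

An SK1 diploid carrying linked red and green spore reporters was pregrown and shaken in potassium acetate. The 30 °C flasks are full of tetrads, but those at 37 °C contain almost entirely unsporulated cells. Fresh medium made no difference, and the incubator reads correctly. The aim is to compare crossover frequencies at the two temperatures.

Move the experiment onto solid sporulation medium and keep it at 37 °C. The highest temperature at which a strain sporulates depends on how it is cultured, and SK1 can nearly fail in hot liquid while most cells form asci on equally hot agar. Cooling the culture or applying a brief heat pulse would change the question, so try plates first.

1. Inoculate at least three independent colonies into 5 mL YPD each and grow overnight at 30 °C. Skip acetate pregrowth.
2. Spin gently for two minutes and resuspend each pellet in 450 µL sterile water.
3. Spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Incubate for ten days at 37 °C. Repeat the 30 °C controls on plates too, so that only temperature differs. Run a time course before adopting an earlier harvest.
5. Using a bent pipette tip, scrape a quarter of the lawn into 1 mL water. Score within three days, and leave the asci undigested for imaging intact tetrads.
6. Count at least 200 cells twice. Efficiency equals asci divided by the sum of asci and unsporulated cells. Tally four-spored asci separately, because heat can increase the share with one or two spores. Divide the tetrads required by their fraction of all cells to find how many cells to screen.
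7. Dissect about 24 tetrads per condition to check viability, bearing in mind that this leaves out incomplete asci.
8. Confirm that each reporter segregates 2:2, since lost fluorescence can pass for a crossover.

Many other *S. cerevisiae* backgrounds fail at 37 °C even on agar. Direct evidence for the advantage covers few strains, and it is unclear whether the surface or the different pregrowth is responsible. For a new background, try both procedures and keep whichever yields more tetrads.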